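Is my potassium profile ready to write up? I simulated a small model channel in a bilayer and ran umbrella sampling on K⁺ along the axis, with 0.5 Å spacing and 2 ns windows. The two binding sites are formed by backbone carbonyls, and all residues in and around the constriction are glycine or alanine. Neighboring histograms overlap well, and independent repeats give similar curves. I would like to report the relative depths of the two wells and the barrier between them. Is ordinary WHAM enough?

The standard treatment biases ion position and combines the windows with WHAM, and its weakness is that good overlap says nothing about slow motions elsewhere. That becomes a problem at backbone-lined sites when a coordinating residue has a side chain that rarely changes rotamer. The rotamer can alter the backbone geometry without touching the ion, so short windows may lose a real minimum. Such cases call for a separate restrained map for each rotamer.

Your constriction, however, contains only glycine and alanine. Glycine has no side-chain torsion, and turning alanine's methyl group gives equivalent conformations. There are no distinct rotamers to separate, so ordinary WHAM is appropriate.

Discard the equilibration portion of each window, combine the remaining data, and estimate uncertainty from your independent repeats or from blocks longer than the correlation time. Confirm that the earlier and later halves of production give the same features. Then report the difference between the wells and the barrier measured from each one, along with error bars, window settings and the force field.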